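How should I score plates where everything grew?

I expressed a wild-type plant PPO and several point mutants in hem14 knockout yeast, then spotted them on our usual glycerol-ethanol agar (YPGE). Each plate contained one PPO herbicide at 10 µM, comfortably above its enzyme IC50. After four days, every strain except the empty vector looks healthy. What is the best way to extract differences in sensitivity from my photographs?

Those photographs are unlikely to help, because resistance shows up only where wild type is suppressed. Yeast plates can require 200–600 times the enzyme IC50, and a pH that strengthens one herbicide can weaken another. Repeat the experiment with conditions chosen for each compound.

1. Make YPGE at pH 3 and pH 6, adding acid after autoclaving and cooling to protect the agar.
2. Spot wild type on twofold dose steps at both pH values. Center saflufenacil on 500 µM, expecting more activity at pH 3, and carfentrazone on 100 µM, expecting more at pH 6. Watch for precipitate.
3. Include herbicide-free plates with matching pH and DMSO. Complemented strains should grow there, and empty vector should not.
4. Choose conditions that nearly eliminate wild-type growth, then score about four biological replicates of each mutant against their matched controls.

These starting doses rest on limited, qualitative evidence, so let your own titration decide. Some potent inhibitors, including fomesafen, may leave yeast growing at either pH. For those, use enzyme or whole-plant assays.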